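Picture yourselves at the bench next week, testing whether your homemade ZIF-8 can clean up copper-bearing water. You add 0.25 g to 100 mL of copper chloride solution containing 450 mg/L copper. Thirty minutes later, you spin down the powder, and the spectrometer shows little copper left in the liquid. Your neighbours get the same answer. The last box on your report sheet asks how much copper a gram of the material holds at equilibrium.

Keep sampling until the concentration stays put. Take frequent readings for two hours, return at 6 and 24 hours, and plot them all. Subtract the late plateau concentration from the starting one, multiply by volume, and divide by initial powder mass. Why wait? ZIF-8 can grab copper and then hand some back, probably because its framework collapses. Your final uptake may be a fifth to a quarter below the thirty-minute figure, despite excess powder and your neighbours' agreement. When a sorbent transforms, early uptake is no guaranteed minimum. Not every laboratory sees this, so check your own curve.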